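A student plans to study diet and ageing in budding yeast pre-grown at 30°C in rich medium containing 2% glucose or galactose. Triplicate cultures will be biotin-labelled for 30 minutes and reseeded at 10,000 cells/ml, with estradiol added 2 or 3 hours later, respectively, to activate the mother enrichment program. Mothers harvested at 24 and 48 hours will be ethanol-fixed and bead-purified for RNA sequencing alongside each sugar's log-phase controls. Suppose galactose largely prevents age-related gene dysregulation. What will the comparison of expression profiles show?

Your biotin stays on the original cell wall, so the labelled cells remain recoverable as they age, while their daughters build new, unlabelled walls. Estradiol arrests those daughters, and the low seeding density should keep the sugar from running out. Ethanol then halts transcription, and the beads leave most daughters behind. Dead mothers are captured too, but their degraded RNA contributes relatively little, so the profiles will mainly represent survivors.

I did wonder whether galactose mothers might simply be younger in divisions. Growth is somewhat slower on galactose, but to explain near-complete protection the lag would have to be large, leaving 48-hour galactose mothers no older than 24-hour glucose mothers. That is unlikely, particularly as glucose mothers slow down late in life. Your two time points allow that comparison, and bud-scar counts on an aliquot will confirm the ages.

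You should see glucose mothers diverge progressively from their log-phase controls, with broad relative induction of normally silent or weakly expressed genes, strongest at 48 hours. Galactose mothers should stay much closer to their own controls, with fewer and smaller changes. GAL and respiratory genes will separate the sugars at every age, so read the protection from the age-by-sugar interaction.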